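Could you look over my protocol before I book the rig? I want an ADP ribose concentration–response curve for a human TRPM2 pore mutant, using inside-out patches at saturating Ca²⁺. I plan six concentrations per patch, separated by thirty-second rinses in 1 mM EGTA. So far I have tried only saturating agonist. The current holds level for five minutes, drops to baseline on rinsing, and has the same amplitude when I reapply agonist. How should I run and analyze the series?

Your rinse is suitable, and I would run the series much as you propose.

With human TRPM2, I always check whether channels inactivate during the application. Wild-type channels do, and their inactivated state appears to grip Ca²⁺ so firmly that the nanomolar residue in EGTA prevents recovery. Later responses then shrink regardless of dose. Even partial recovery takes picomolar Ca²⁺, obtained with 10 mM CDTA and no Mg²⁺ or ADP ribose.

Your mutant holds its current for five minutes and responds fully again. It is not accumulating in an inactivated state, and the drop on rinsing is ordinary closure after agonist removal. A stronger chelator would have nothing to rescue.

1. Hold Ca²⁺ and voltage constant across applications, and vary the order of concentrations between patches.
2. Let each response settle, then subtract the baseline measured in EGTA.
3. Bracket the tests with saturating ADP ribose and normalize to those responses.
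4. Fit I/Imax = cⁿ/(cⁿ + EC₅₀ⁿ), where c is concentration and n is the Hill coefficient, and summarize the fits across patches.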